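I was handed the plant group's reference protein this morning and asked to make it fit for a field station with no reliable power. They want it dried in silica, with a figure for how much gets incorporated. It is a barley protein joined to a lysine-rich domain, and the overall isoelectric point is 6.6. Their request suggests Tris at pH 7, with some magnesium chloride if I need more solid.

I can't rely on that lysine-rich domain, because the whole molecule is near neutral, and Tris could leave my filter practically empty. Magnesium might give me a convincing pellet with most of the protein still above it. I'll exchange into 50 mM glycine at pH 7.4, omit additives and keep checking the pH. That may incorporate almost all of it, although glycine has little track record. I'll first compare it with Tris in 1 mL portions, assay each supernatant and wash, and report the share of input protein that has left the liquids.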